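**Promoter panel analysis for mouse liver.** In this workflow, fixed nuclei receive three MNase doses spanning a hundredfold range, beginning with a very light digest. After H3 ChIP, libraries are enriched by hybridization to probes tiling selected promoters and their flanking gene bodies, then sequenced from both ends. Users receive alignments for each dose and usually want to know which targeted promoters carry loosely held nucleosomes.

1. Separate on-target fragments into under 140 bp and 140–200 bp. Fragile nucleosomes are cut internally at even the lowest dose, so the longer class alone shows false gaps.

2. Scale each class at each dose to its own on-target total, in counts per million. With a shared total, intact nucleosomes overwhelm the short signal.

3. Call candidates from the lowest dose's short track, because that is where fragile particles are most visible.

4. Require at least five fragments and either no ordinary nucleosome overlap or at least fourfold more short than long normalized signal at that dose. This removes debris from accessible nucleosomes.

5. Fit log2(short signal + pseudocount) against log2(dose), using the median of sample medians as the pseudocount, and correct for GC. Strongly negative slopes show the fading expected of unstable particles.

6. Compare insert lengths before and after capture, since hybridization can lose short molecules. Support comes mainly from genome-wide fly and yeast data, so also verify that short-fragment peaks sit inside mononucleosomal troughs. Treat missing calls as inconclusive.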